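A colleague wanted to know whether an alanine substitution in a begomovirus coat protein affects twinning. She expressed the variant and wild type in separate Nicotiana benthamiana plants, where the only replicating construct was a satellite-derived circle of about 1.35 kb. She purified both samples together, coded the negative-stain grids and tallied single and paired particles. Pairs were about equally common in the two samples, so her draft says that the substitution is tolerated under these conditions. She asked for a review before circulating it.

Paired particles can form in two ways. Two incomplete shells can fuse into a geminate capsid, or two distinct isometric shells can sit together as a "double", probably tethered by shared DNA. Doubles are a concern with full-length DNA, about 2.7 kb, which is more than one isometric shell normally holds. With that cargo, even a protein with a broken geminate interface can give abundant pairs, and each junction has to be classified.

Her only replicating circle was about 1.35 kb. This half-length DNA fits inside one shell, so the condition that produces abundant doubles is absent. An interface-defective protein would be expected to give only singles here, whereas functional begomovirus protein gives a mixture of singles and geminates.

Her ordinary tally therefore answers the question. The control was expressed in the same system, the samples were handled alike, and the scoring was blind. She should report pairs divided by all scored particles for each protein, give the counts, and circulate the draft with its conclusion unchanged.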